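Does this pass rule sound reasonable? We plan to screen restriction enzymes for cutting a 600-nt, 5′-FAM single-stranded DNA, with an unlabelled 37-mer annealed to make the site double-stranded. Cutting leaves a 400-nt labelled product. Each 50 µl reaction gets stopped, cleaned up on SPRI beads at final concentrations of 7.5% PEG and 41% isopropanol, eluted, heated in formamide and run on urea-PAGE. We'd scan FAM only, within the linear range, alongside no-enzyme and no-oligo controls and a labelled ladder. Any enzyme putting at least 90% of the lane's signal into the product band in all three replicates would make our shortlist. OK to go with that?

Picture a lane with 90% of its signal at 400 nt. Since that is a share of what survived cleanup, the first way it could flatter an enzyme is if the beads lost uncut substrate while keeping product. Size selection on SPRI favours longer molecules, though, and with 41% isopropanol alongside the PEG, both 400 and 600 nt should be comfortably above the cutoff. That mixture should also retain much shorter fragments, so substantial stray cutting would generally show as extra bands or a smear. Differences in overall recovery cancel within each lane.

An exonuclease could release label in pieces too small to recover, but indiscriminate degradation would not create a sharp band of the right size, and heavy loss would be apparent beside the no-enzyme lane. Cutting at a hairpin independently of your 37-mer would appear in the no-oligo control. FAM cannot show further cuts in the released 200-nt piece, but an enzyme attacking that region on its own would also shorten the labelled strand in that same control. For a shortlist, that is adequate coverage.

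Now picture a good enzyme appearing to fail. If the oligo held the two cut pieces together, the product could run as though uncut, but heated formamide and urea should separate those short duplex arms. The oligo is unlabelled, so it adds nothing to the denominator, and scanning in the linear range prevents saturation from understating a strong product band. Incomplete annealing could cap conversion, though it would tend to show as a shared ceiling among enzymes using that duplex. Some enzymes need two sites or longer flanking DNA and may really cut poorly here, which is a fair reason to exclude them from a screen for this substrate.

Requiring all three replicates to pass may lose an enzyme sitting right at 90%, but that is a reasonable price for selecting dependable cutters. Yes, go with the rule as written.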